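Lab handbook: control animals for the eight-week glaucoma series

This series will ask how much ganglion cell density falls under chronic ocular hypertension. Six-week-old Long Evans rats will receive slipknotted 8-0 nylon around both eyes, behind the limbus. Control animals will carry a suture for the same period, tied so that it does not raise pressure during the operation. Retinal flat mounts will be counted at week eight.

1. Leave visible gaps between each control suture and the conjunctiva. Snug loops cause lasting hypertension in roughly half of eyes within three to five weeks, even when pressure starts out normal.
2. Take awake pressures every week until collection. Loose tying reduces late rises, but some still occur.
3. Write down the acceptance rule before operating, such as at least 80% of readings below 20 mmHg, so that cell counts cannot influence it.
4. Exclude every control eye that fails before comparing densities, because hypertensive controls lose cells and shrink the measured effect.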